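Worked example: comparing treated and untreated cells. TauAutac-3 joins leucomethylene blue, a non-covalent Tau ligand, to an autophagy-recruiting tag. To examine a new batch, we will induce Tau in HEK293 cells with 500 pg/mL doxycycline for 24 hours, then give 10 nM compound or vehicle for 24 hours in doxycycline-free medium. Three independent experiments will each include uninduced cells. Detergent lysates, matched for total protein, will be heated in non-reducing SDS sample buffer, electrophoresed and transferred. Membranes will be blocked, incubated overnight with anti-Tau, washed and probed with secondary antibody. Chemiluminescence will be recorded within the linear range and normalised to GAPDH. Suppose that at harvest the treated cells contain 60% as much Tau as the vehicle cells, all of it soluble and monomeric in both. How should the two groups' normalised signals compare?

The treated samples should give about 60% of the vehicle signal, since loading is matched and detection is within the linear range.

That reading could fail if TauAutac-3 stayed on Tau and covered the antibody's epitope, making the loss look greater than it is. To do so, it would have to occupy a substantial share of the Tau on the membrane. However, its binding is non-covalent, and heating in SDS disrupts such binding with or without a reducing agent. Electrophoresis then separates the small molecule from the protein, and transfer, blocking and washing dilute whatever remains of a dose that was only 10 nM. The antibody therefore meets equally accessible Tau in both groups. Because all the Tau is soluble and monomeric, it is also recovered equally and runs at the same position.

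The straightforward prediction holds. With the vehicle Tau/GAPDH ratio set to 1.0, the treated ratio should be about 0.6, allowing for scatter among the three experiments, and this reflects a real 40% reduction in Tau.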